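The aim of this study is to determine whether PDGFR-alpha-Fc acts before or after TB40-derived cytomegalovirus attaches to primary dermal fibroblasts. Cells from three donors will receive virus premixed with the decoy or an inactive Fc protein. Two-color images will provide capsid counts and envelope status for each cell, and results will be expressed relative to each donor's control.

Counting particles bound on ice is customary, but could miss the roughly twofold drop in retention this decoy causes at 37°C. Evidence that it spares cold binding is thin and unmatched. We will therefore compare 20 warm minutes with 20 and 90 minutes on ice, holding stock, dose and staining constant, with and without a 100-minute chase. Penetration will be scored separately as the envelope-free fraction. An immediate count deficit will be classified as impaired attachment, and one emerging only after the chase as loss of bound virus.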